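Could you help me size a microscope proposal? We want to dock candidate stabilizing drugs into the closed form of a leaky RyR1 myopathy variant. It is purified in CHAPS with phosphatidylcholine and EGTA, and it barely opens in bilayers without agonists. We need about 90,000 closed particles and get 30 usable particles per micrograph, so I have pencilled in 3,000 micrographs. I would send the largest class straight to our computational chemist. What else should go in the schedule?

Hold the booking, because your largest class may be open. The CHAPS preparation can itself favor opening, tipping a weakened channel over while wild type stays closed. Resting recordings hide that vulnerability.

First record variant and wild type with 2 mM ATP at 40 nM free calcium. If the variant opens much more, plan for closed particles being a minority.

Next, classify pilots of both with identical detergent, buffer, grid support and processing. Identify states from the inner helices and gate radius. Open fractions should rank like the stimulated activities, but they are not physiological open probabilities.

Then request N/(p × f) micrographs, where N is particles needed, p is usable particles per micrograph and f is the closed fraction. If f were 0.2, you would need 90,000/(30 × 0.2) = 15,000, plus a margin for poorer mutant resolution.

If no closed class appears, try calcium-free calmodulin in both samples. The evidence for this behavior rests on one mutation, so let your pilot decide. Send your chemist only a model with a verified closed gate.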